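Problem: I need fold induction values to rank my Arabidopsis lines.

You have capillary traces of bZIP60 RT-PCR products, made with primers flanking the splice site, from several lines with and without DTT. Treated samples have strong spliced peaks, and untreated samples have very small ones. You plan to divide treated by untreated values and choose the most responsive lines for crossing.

Check the denominator first. Unspliced template can create a spliced-size PCR peak, so your ranking could reflect background alone. Amplify genomic DNA replicates alongside, under identical conditions and at similar unspliced input, and subtract their signal from both treatments. If the unspliced peak saturates, work in copies per microgram from a spliced RNA standard curve, because percentages will be inflated. Calculate fold induction only when the corrected untreated value exceeds three standard deviations of the background. Otherwise, report the baseline as undetected and rank the lines by their corrected induced amounts.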